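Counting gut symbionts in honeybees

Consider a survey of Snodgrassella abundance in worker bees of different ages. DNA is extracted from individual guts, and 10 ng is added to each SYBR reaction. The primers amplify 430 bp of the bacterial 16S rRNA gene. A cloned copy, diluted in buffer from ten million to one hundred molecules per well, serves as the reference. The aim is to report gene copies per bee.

Reading copies off a standard curve assumes that reference and specimen amplify equally well. For long amplicons, wells containing only traces of DNA can lag, so DNA-rich specimens are overestimated even though the curve appears satisfactory. Supplement the whole master mix with DNA lacking primer sites, at about 0.05 ng/µL of reaction. The benefit varies among mixes and is not widely tested, so verify it. Plot each well's log10 baseline-corrected fluorescence against cycle, fit four to six exponential cycles, and calculate efficiency as 10^slope − 1. References and specimens should match.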